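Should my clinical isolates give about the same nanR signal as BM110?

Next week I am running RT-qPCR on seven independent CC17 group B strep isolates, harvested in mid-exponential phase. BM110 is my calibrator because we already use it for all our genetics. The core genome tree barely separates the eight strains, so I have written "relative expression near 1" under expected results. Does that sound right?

No, expect six or seven to be higher. About 91% of CC17 isolates carry SagCOH1II, a restriction-modification system that blocks transformation and raises nanR transcription through methylation. BM110 lacks it and expresses nanR like a deletion mutant. What makes it handy for genetics also makes it the outlier, and a core tree cannot show that.

Screen your isolates for the system by PCR, run a carrier alongside BM110, and compare by carriage. Noncarriers should resemble BM110, though evidence on natural ones is sparse, so check. Don't extend this prediction to other genes.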